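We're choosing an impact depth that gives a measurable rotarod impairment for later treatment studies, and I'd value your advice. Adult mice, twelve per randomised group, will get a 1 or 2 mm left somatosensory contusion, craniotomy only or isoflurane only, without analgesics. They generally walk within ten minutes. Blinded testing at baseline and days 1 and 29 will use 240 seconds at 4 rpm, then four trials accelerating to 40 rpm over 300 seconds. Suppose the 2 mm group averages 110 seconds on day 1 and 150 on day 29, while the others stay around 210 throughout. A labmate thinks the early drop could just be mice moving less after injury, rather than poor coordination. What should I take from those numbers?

The labmate's suggestion is reasonable, since a day-old brain injury can reduce spontaneous activity. The rotarod forces locomotion, however, so a mouse that explores less must still step or fall. The averages correspond to about 17 rpm on day 1 and 22 rpm on day 29, against 29 rpm in the other groups. Lethargy would have to nearly halve latency, and anything that severe should also show as trouble during the 240 seconds at 4 rpm. Most tellingly, a 60-second deficit remains at four weeks, long after acute malaise should have passed. Malaise could contribute to the extra 40 seconds lost on day 1, as could oedema, but it is a poor explanation for the whole pattern.

The supporting procedures also have effects of their own. Isoflurane can leave animals unsteady, the incision and craniotomy hurt without analgesia, and drilling can irritate the cortex. Yet isoflurane clears quickly, the mice walk within ten minutes, and the anaesthesia, craniotomy and 1 mm groups all stay near 210 seconds. Those shared exposures therefore cannot account for much of the drop. Repeated handling and practice on the rod are likewise common to all groups.

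The remaining consideration is what the deeper impact damages. Mouse cortex is only roughly 1 mm thick, so a 2 mm impact probably also injures underlying white matter and deeper structures. That makes a lasting deficit plausible, though it could involve strength and sensation as well as coordination. This limits the anatomical interpretation without affecting the choice of depth.

The numbers support a real, persistent impairment of motor performance after the 2 mm impact, with partial recovery, and no detectable rotarod impairment after 1 mm. The 2 mm depth is the one to use. Treatment studies should be sized around the roughly 60-second gap at day 29, which leaves room to detect improvement and is the endpoint least affected by acute sickness.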